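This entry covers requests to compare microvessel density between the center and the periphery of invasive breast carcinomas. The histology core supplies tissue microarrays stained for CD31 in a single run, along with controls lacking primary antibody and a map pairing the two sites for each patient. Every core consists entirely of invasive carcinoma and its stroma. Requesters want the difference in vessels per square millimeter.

1. Check the tissue types. CD31 can undercount normal lobular capillaries, and some vessels around in situ lesions, which may show only CD36. These cores contain neither tissue.
2. Use the existing stain, because carcinoma vessels are generally CD31-positive. Reports on marker patterns vary between laboratories, so confirm during routine slide review that small vessels are labeled.
3. Set the threshold against the controls to exclude background, and count each CD31-positive vascular profile once.
4. Divide by area and compare sites within patients, since the cores are paired.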